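How much does a label promise? I have been reading about fucoidan, a sulfated seaweed polysaccharide. Powders sold under that name can consist largely of other carbohydrates and still show a believable molecular weight. Unless someone measures fucose and sulfate, fucoidan gets the credit for whatever those substances do.

Then there is pentobarbital. Arteries from rats euthanised with one brand barely respond to flow, while another brand spares the response, possibly because the additives differ. The routine viability test passes either way. In both cases, something the name doesn't cover shapes the result and escapes the customary check.

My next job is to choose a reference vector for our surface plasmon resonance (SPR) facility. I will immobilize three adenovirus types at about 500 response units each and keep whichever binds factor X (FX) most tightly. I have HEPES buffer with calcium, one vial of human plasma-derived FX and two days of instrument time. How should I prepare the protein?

I too would be treating a purchased preparation as a single substance. Plasma FX can carry traces of its active protease, factor Xa, which corresponds to the unlisted material in the powder. A clean gel, like the viability test, could reassure me falsely. Xa disturbs SPR with some adenovirus types and spares others, perhaps by cutting capsid proteins, so even with one vial I could pick the wrong winner. I can't say which way an affinity would shift.

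With fucoidan I would replace a bad lot, but here the contaminant is known and can be disabled without blocking the domain that binds the capsid. I will incubate the FX for all three vectors with the covalent inhibitor GGACK, at 125 µM for 30 minutes on ice. Then I will dialyze it at 4°C against 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4, remeasure its concentration, and confirm inactivation with a chromogenic Xa substrate.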